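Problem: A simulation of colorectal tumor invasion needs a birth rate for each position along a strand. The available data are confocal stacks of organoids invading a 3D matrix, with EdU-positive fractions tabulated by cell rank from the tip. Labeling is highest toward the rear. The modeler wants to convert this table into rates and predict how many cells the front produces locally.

Rates copied from EdU may put births too far back. Cells can replicate at the rear and advance during G2, so leaders may even divide most. Two-color FUCCI merges those phases and cannot settle this.

Set relative birth rates from phospho-histone H3 fractions instead. To diagnose drift, look for a tipward rise in G2/S, scoring G2 as cytoplasmic cyclin B1 without phospho-histone H3. Fix immediately after EdU pulses of 15–120 minutes and check whether older, unlabeled G2 cells sit farthest forward. Evidence for drift is mixed, so verify your rates against live divisions per cell-hour.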